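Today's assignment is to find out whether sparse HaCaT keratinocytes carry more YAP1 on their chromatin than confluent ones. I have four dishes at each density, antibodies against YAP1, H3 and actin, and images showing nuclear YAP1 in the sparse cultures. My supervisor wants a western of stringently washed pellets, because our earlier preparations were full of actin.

Most people would simply wash harder, but that can remove YAP1 while H3 still looks perfect. Plain fractionation would do if I only needed localization.

I'll first crosslink rinsed, intact cells with 1 mM DSP in PBS for 30 minutes at room temperature, then quench with Tris. YAP1 should now stay with chromatin while lysis in 6 M guanidine clears actin. After five PBS pellet rinses, I'll cleave the links in LDS with DTT at 70°C for 10 minutes.

Other labs' experience is mixed, so I'll check against DSP-free dishes and my images.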